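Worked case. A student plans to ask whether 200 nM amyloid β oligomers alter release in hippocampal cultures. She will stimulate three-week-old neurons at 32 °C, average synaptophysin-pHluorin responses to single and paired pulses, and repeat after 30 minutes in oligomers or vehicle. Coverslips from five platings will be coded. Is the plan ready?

Whenever a process is read through a detector, ask whether the treatment also acts on the detector, since the two effects can cancel. Paired pulses under amyloid bring this to mind. An unchanged ratio of AMPA receptor responses does not exclude altered release, possibly because oligomers desensitize the receptors beforehand and push the ratio upward. That explanation is unreplicated, and labs' mixed results mean it needs checking wherever such ratios are used.

It requires, however, that the signal pass through postsynaptic receptors. Hers comes from a protein that brightens when vesicles fuse, whatever state those receptors are in. She should run the plan as written, comparing the change in fluorescence responses between oligomer and vehicle coverslips.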